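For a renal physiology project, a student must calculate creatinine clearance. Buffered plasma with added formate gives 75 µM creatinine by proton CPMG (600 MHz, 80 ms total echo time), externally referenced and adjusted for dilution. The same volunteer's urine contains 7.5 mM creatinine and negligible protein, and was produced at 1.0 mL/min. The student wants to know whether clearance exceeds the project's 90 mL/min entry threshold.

1. Does 7,500 × 1.0 / 75 = 100 mL/min settle the matter?

No. Conventional clearance uses total plasma creatinine, and CPMG loses signal when creatinine binds protein. The urine suffers no such loss, so only the denominator is too small, which inflates clearance.

2. How can the existing spectrum supply a better denominator?

Rapidly reversible binding broadens the line as it reduces the area. Measure full widths at half height in the plasma and a matched protein-free standard. Suppose creatinine measures 1.80 and 1.10 Hz, while formate, which tracks shimming without binding, measures 0.95 and 0.80 Hz. The excess is 1.80 − 1.10 − 0.15 = 0.55 Hz. At these settings, Total = Visible × (0.567 × excess + 0.9984), giving about 98 µM.

3. Would this volunteer then qualify?

No. Clearance becomes 7,500 × 1.0 / 98, or roughly 76 mL/min. Even a 10% error in the plasma estimate leaves it below 90. Calculate a separate factor for each volunteer, and check the procedure with certified plasma, because the coefficients were established on only one spectrometer.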